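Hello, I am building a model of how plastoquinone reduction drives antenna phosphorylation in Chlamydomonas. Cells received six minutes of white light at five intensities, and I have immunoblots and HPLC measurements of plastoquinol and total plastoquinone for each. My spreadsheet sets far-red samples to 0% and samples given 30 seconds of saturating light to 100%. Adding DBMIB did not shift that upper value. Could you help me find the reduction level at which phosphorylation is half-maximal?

Change your horizontal axis before fitting. Use F, plastoquinol divided by total plastoquinone, and report the midpoint in those units alongside both references.

Your 30-second reference is not a ceiling, even with DBMIB agreement. It may reduce about half the total, whereas minutes of moderate light can reduce two-thirds. Capping would pile distinct samples at 100% and distort the midpoint.

Give 100 × (F − F_ox)/(F_red − F_ox) second, as an uncapped index between your far-red and saturating references. Exchange with stored plastoquinone is the likely but unproven cause, so follow any overshoot with a time course.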